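Why would a brain scan overstate blood flow beside fluid-filled spaces? Perfusion MRI tracks magnetically labelled water, and its usual analysis assumes that none reaches the cerebrospinal fluid. Some does, and the regression awards that signal mostly to adjacent grey matter. In general, a contribution denied its own term is booked under another.

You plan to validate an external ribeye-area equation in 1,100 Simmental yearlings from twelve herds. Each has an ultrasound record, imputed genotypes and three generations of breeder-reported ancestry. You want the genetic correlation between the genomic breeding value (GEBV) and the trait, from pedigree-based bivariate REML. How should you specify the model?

A sum of marker effects seems to need no residual, but omitting one would again leave a contribution without a home.

| Role | Scan | Cattle |
|---|---|---|
| Assumed zero | Fluid signal | GEBV residual |
| Why it may not be | Water enters fluid | Probably imputation and pedigree errors |
| What swells | Grey matter flow | GEBV genetic variance |

That variance is in the correlation's denominator, so accuracy should be understated. Omitting a positive residual covariance should instead overstate it.

Estimated GEBV heritability can be as low as 0.4, so let the data set the residuals:

- Fit the GEBV alone as mean + animal + residual.
- Start the joint fit from univariate variances, with the GEBV residual at least 5% of its variance.
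- Estimate both residual variances and their covariance, since the yearlings have both observations.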